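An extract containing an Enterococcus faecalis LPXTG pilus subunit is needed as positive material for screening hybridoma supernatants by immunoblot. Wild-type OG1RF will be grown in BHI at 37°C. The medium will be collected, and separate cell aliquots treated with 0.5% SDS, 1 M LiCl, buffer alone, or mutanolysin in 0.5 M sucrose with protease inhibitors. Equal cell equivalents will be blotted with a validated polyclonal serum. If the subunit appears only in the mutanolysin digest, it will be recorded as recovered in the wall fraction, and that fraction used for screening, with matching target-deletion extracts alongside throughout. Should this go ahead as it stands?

The extract has to supply recognisable pilus antigen on a blot and allow specific hybridomas to be distinguished from irrelevant ones. Sortase attaches LPXTG proteins, or the pili containing them, covalently to peptidoglycan. Release by mutanolysin, with little or none by SDS or LiCl, is therefore the chemically expected outcome.

Wall digestion also weakens cells, and some protoplasts may burst despite the sucrose, adding cytoplasmic proteins to the digest. That would matter for a claim of exclusive localisation. The proposed record says only that the subunit was recovered in the wall fraction, however, and screening does not require purity. Antibodies against contaminating proteins, peptidoglycan or the added enzyme would react with the matching deletion extract as well.

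Mutanolysin leaves wall fragments attached to the anchor and does not break the isopeptide bonds between pilins. The antigen will probably run as a high molecular weight ladder or smear, with little monomer. This is still a usable positive pattern, and the polyclonal blot will show whether enough enters the gel and transfers. Other pilins share that ladder, but assignment of specificity rests also on the immunogen, and a first screen need only identify candidates. Any protease activity accompanying the mutanolysin is addressed by the inhibitors, with serious degradation visible on the same blot.

Growth in BHI may leave only part of the OG1RF population piliated, which could reduce yield. An immunoblot pools material from many cells, though, and the fraction will be chosen only after validated serum has detected the subunit in it. Insufficient expression would thus become apparent before any hybridoma supernatant was spent, while collection of the medium accounts for substantial shedding.

None of these effects undermines the intended use, and the existing comparisons cover the plausible sources of misleading signal. The work should proceed unchanged, with high confidence that a digest positive with the polyclonal serum, beside a negative deletion extract, will serve as suitable screening material.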